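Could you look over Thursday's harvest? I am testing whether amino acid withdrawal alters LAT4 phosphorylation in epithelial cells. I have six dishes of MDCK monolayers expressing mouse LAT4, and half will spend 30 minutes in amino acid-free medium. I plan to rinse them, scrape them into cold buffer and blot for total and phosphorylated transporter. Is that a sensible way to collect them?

Your cells grow in dishes, so they carry no gut contents or pancreatic enzymes. Scraping can ruin LAT4 from intestinal mucosa, probably by mixing broken cells with mucus and digestive proteases, which is why that tissue is washed and its villi released in cold EDTA first. Your cultures lack that source of damage, so scrape as planned.

Put the dishes on ice and rinse twice with cold PBS. Scrape into chilled lysis buffer containing fresh protease and phosphatase inhibitors, since the cells still have enzymes of their own. Stagger the treatments so that every dish is harvested on time, and give the controls a matching medium change.

Clear the lysates, measure protein and incubate equal amounts in reducing Laemmli buffer for 20 minutes at room temperature. Run the phospho and total blots, normalize each band to its own actin signal, and divide the phospho value by the total value. Include parental cells to help identify the expressed transporter, and repeat the experiment with independent passages.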